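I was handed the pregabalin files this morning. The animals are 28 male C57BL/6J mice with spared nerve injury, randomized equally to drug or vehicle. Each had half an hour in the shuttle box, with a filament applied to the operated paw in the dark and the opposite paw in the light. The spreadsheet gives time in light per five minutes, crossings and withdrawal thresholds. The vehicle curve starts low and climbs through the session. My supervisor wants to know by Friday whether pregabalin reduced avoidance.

Is there anything to stop me from comparing the two groups as they stand? I would hesitate if each average blended males and females. This task can work in one sex and fail in the other without the totals showing it, and animals that never avoid would dilute the drug effect. But these mice are all male. There is no second sex hidden in that climbing vehicle curve, so the ordinary two-group comparison is right.

I will take each mouse's percent time in light in the final five minutes and subtract its value in the first five. Then I will report pregabalin minus vehicle with a 95% confidence interval, alongside individual curves and a treatment-by-time mixed model. A smaller rise on pregabalin would mean reduced avoidance.

As usual, I will look at crossings in case the mice were drowsy, though crossings partly follow time in light. The thresholds will help me judge whether sensory relief could account for the result. My summary will state that the conclusion applies to males.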